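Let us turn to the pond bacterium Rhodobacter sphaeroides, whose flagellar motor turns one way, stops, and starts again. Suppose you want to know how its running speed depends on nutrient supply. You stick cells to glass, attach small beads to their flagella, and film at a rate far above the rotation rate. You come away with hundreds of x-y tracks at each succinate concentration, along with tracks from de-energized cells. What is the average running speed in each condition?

Most of you would look for circles. But a bead mounted near the axis can spin perfectly well and draw only a fuzzy spot. Keep just the circles and you may throw out most of your motors, leaving a slow subset whose response curve still looks convincing. Could you follow the angle of the fuzzy spots too? You would undercount, because whenever noise throws the position across the center, you risk losing a turn.

Here is what to remember: let the directional spectrum pick the beads, and let it give you the speeds.

First, track everything, including the de-energized sample. Drop doublets, which brightness or orbit size will reveal, and tracks that swap beads.

Second, form x + iy and compute its power at positive and negative frequencies. Call the running direction F and the other R. Jiggling has no handedness, so on average it cancels in F − R. Score each bead as sum(F − R) over sum(F + R), from a drift cutoff to half the frame rate. Your cutoff is 5% of the typical speed, capped at 10 Hz.

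Third, deal with those stops. Fit a robust piecewise trend to the angle, and take the longest interval exceeding one-third of the bead's peak speed. Fit a Gaussian to F − R there, and read the speed from its center.

Fourth, ask for at least 0.15 on the whole record, 0.2 while running, and 80% of the difference area under the Gaussian. Those are starting values, so plot score against apparent angular speed. Dead motors should scatter evenly around zero, and live ones should add a tail on one side. Raise the bar until almost no dead ones clear it, and apply it backward to estimate false positives. Now average within each condition.

Are circles really slower in this organism? Treat that as an open question. Take beads with at most 2% of their points within a third of the fitted radius, confirm that angle and spectrum agree, and compare their spectral speeds with the remaining rotors'. And remember that all this assumes sustained, mostly one-way running.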